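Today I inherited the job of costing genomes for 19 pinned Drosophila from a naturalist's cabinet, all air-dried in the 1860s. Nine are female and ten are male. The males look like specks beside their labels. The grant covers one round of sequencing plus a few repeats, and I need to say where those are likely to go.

The specks are probably fine, since a milligram of fly can yield a good genome even at this age. Budgeting by body mass would mislead me, because how well the DNA survived seems to matter more. The females may have dried more slowly and spoiled further.

I will pencil in a third to a half of the females as weak, so three to five, and a tenth of the males, so one. Most repeat money goes to females. Experience elsewhere is inconsistent, so a shallow run comparing the sexes comes before spending it.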